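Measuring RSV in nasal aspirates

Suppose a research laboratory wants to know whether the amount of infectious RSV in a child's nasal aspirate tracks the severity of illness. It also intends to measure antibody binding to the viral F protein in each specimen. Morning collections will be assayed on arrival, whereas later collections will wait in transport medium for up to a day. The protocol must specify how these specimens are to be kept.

Refrigeration cannot be assumed to be the better choice. A cold-sensitive cultured isolate of RSV loses essentially all infectivity and over half of its prefusion F signal during a day in suspension at 4 °C, with no change in total F. Holding it at 20 °C largely preserves infectivity and partly preserves prefusion signal. Whether F behaves this way in patient specimens is unsettled, so the protocol should rest on a comparison in the actual transport medium.

Divide several fresh aspirates into three portions each. Assay one immediately, and hold the others at 4 °C and 20 °C for the longest intended delay. Dot blot each portion separately with AM22, which recognizes only prefusion F, and palivizumab, which reports total F and alone would miss the change. Calculate AM22/(AM22 + palivizumab), normalized to the immediate portion. Titrate every portion as well, because noninfectious virus can retain substantial prefusion signal.

Retain refrigeration if its readings stay near baseline, adopt 20 °C if that performs better, and shorten the delay if both decline. Until the comparison is complete, collect study specimens in the morning and assay them on arrival.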